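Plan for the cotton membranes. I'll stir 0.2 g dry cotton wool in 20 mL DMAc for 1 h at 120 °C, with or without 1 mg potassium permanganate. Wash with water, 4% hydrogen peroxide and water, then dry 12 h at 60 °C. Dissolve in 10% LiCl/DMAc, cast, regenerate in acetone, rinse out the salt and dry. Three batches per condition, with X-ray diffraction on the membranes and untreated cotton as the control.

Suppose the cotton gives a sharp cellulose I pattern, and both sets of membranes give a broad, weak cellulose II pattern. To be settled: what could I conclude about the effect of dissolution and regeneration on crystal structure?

X-ray diffraction responds to regular chain packing. Peak positions identify the lattice, widths reflect crystallite size and disorder, and intensity also depends on how much material is in the beam. With copper radiation, cellulose I gives peaks near 14.8°, 16.5° and 22.7° in 2θ, whereas cellulose II gives peaks near 12°, 20° and 22°. Had the native structure survived, the membranes would retain the first set. Had the chains regenerated without any crystalline order, there would be only a halo near 20°, without the 12° feature or 22° shoulder that distinguishes cellulose II.

The pretreatment could confound the comparison if it converted the cotton before dissolution. That would require penetration and rearrangement of the crystallites, as occurs in strong alkali or a true solvent. DMAc without LiCl swells accessible regions but leaves the lattice intact. The permanganate amounts to roughly 6 µmol against 1,200 µmol of glucose units, enough to shorten chains but far too little to reorganise the crystals. The peroxide wash likewise acts on accessible surfaces, and the membranes made without permanganate give the same pattern. Pretreatment is therefore not a credible cause of the conversion.

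A thin membrane could give a weak signal simply because little cellulose is present, and retained solvent could add diffuse background. Neither would turn cellulose I reflections into those of cellulose II, and thinness would not broaden the peaks. This limits numerical crystallinity estimates from raw peak heights but leaves the qualitative reading intact.

The supported conclusion is that dissolution and regeneration, including the rinsing and drying, replaced highly crystalline cellulose I with poorly ordered cellulose II, with smaller or less perfect crystallites and very probably more amorphous material. This happened with or without permanganate, although similar patterns do not imply similar chain lengths.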